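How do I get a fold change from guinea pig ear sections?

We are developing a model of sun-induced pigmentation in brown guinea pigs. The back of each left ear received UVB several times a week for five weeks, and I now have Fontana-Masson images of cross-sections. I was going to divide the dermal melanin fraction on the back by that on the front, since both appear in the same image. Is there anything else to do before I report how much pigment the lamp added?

Best answer: You need sham-irradiated animals, because the front of the ear may have changed too. In C57BL/6J mice, repeated UVB on one face lowers dermal melanin on the other, while the two together stay near normal. That finding comes from a single laboratory and may not hold in guinea pigs, but this procedure will tell you.

1. Match the shams for age, sex and coat color, and handle them identically with the lamp off. Stain and threshold both groups together. The right ear is only a secondary control, since it shares any systemic effects.
2. Draw four outlines per section, covering the epidermis and dermis on each side of the cartilage.
3. Alongside area fraction, record melanin-positive area per millimeter of ear length. This can be added across faces, and thickened skin does not dilute it.
4. Average the sections from each animal. Call the treated group's dermal means E for the back and S for the front, and the corresponding sham means E0 and S0.
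5. Calculate S/S0 first. If it is below one, even a baseline-adjusted back-to-front ratio is inflated by the factor S0/S.
6. Report E/E0, S/S0 and (E + S)/(E0 + S0) with confidence intervals, for example by bootstrapping animals within groups.
7. Repeat the calculations for the epidermis, which can gain pigment overall even when the dermis does not.

To see what is at stake, imagine that both faces start at 10 units and finish at 15 and 5. Your division gives threefold, although the back gained only 50% and the total gained nothing.

Say that the lamp added dermal pigment overall only if the sum rises. Opposite changes with a steady sum show an altered distribution, without proving that pigment crossed the cartilage. If you cannot obtain shams, describe your result as a difference between faces.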